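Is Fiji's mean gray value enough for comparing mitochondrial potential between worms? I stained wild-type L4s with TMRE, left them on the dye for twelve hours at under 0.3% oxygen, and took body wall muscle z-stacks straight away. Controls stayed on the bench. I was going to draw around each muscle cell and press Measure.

**Best answer:** That could miss depolarization. Hypoxia creates mitochondrial protein aggregates even in wild-type worms, and TMRE lights them up as puncta that pad your mean.

Subtract background and select all mitochondria, however faint, in single slices. Pick out compact, locally bright spots using one rule for both groups, widen them by one resolution width, and drop them from the selection. Take each worm's median from what is left, relative to that day's controls. Count the puncta separately. The inflation hasn't been quantified, so compare your answer with the spots in and out.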